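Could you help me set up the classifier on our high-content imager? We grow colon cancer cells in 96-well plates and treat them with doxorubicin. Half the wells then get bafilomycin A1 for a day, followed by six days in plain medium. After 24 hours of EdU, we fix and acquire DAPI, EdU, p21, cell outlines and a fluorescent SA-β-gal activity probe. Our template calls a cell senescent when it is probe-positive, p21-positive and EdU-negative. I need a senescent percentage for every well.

A fluorescent SA-β-gal probe depends on the same lysosomal enzyme as the blue stain, and bafilomycin can suppress that activity for at least a week after removal. Your template would reject arrested cells for being dim, making the inhibitor wells appear cleared.

1. Take the probe out of the classifier and export its intensity separately.
2. Find the 95th percentiles of cell area and nuclear p21 in untreated wells.
3. Count cells that exceed both and lack EdU. Report that number per well and as a percentage of intact cells.
4. Use integrated DAPI intensity to locate the untreated 2C peak, then report the number and fraction above 4C. Make sure segmentation retains giant cells. This supports the score but misses cells arrested at 2C or 4C.
5. Compare the probe with your new calls. Expect broad agreement after doxorubicin alone, and suspect interference if only the probe drops after bafilomycin.

The evidence comes mostly from conventional staining in one line, so use that last comparison to validate the score on your instrument.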